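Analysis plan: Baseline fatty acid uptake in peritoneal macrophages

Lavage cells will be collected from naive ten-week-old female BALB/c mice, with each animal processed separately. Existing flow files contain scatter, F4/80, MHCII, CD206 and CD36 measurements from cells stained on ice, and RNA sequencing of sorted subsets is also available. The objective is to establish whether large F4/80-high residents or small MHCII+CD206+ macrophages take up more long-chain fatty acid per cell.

We will rank subsets directly by BODIPY C16 fluorescence (5 µM, 20 minutes, 37 °C), using within-mouse differences. We expect MHCII+CD206+ cells to lead, although their size and cold CD36 signal predict the opposite. Supporting readouts will be intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which all track uptake in these subsets. Because MHCII-high cells gain surface CD36 within that incubation time, we will also report each subset's background-subtracted warm-to-cold CD36 ratio. Ratios exceeding one will suggest underestimated receptor availability, without establishing that CD36 mediates uptake.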